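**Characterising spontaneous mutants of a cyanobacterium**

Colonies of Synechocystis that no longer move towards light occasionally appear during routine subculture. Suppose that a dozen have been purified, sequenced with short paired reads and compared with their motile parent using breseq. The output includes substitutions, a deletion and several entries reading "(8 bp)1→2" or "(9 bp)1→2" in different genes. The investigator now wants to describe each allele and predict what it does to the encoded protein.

Treat each duplication of target-site length as a probable insertion of a whole mobile element until its structure is settled. Synechocystis carries active insertion sequences (IS), many of which copy a short target as they insert and end up between the two copies. Short reads cannot span an element, and breseq may report only the duplicated target. Read literally, a 9 bp entry suggests three extra amino acids, when the gene may be split by a kilobase of DNA.

Begin by flagging every short sequence that goes from one copy to two. Compare its length with the target duplications of the strain's elements or, if these are unknown, look for lengths that recur at unrelated loci. Provisionally classify matches as IS insertions, including multiples of three.

Next, examine the raw reads, with their clipped portions and mates. At an insertion, reads pass from the two flanks into opposite ends of an element. At a tandem duplication, single reads contain both adjacent copies with unique sequence on either side.

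Amplify across the important sites, and across an example of each duplication length, with the parent as a control. Use unique flanking primers and an extension time sufficient for several kilobases. An element usually adds 0.5–2 kb, occasionally more than 3 kb, while a tandem duplication hardly moves the band. Sanger-sequence both ends to establish identity, orientation and flanking repeats, since duplication length cannot identify an element.

For an insertion, mutant length = parental length + element length + one target length. Draw the element between its repeats and describe the gene as interrupted. Count the duplication and associated junctions as one event, marked confirmed or inferred.

The length rule rests on limited evidence, and its error rate is unknown. True tandem duplications occur, changes in homopolymers or existing repeats usually reflect slippage, and some elements duplicate nothing. Other software versions or better annotation may name the element directly.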